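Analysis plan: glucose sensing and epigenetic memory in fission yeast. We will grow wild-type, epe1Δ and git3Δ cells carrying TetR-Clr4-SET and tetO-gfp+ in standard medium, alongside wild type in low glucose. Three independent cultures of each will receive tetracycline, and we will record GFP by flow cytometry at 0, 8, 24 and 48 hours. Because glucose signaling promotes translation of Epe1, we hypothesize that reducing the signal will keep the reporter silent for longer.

The first analysis will compare cultures before tetracycline. Both git3Δ and low glucose can weaken silencing at this reporter, despite increasing spreading at a native boundary, so neither can be assumed to mimic epe1Δ. Evidence is limited, and we will measure the defect in our strains.

We will fix the off gate at the 99th percentile of GFP-negative cells and overlay each whole distribution on silenced wild-type and unsilenced controls.

Where baselines match, retention will be the final off fraction divided by the initial off fraction. We will plot it against doublings as well as hours, because slow growth exaggerates persistence.

Where the baseline is shifted, we will report an initial silencing defect with inheritance unresolved. We will not normalize these cultures into the comparison, since division cannot make different starting chromatin equivalent. Any distinct off population may be sorted before release, checked by H3K9 methylation ChIP, and followed with and without tetracycline, with conclusions restricted to that subset.

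Epe1 function will be assessed separately by immunoblot and a boundary ade6+ reporter.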